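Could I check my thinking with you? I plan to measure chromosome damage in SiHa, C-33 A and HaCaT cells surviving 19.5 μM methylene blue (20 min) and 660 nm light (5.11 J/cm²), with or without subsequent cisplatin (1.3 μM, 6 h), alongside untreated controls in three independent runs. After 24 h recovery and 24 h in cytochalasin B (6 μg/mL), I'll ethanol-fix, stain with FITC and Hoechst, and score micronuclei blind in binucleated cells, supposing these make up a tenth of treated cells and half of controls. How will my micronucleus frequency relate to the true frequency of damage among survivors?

The damage starts as DNA lesions in surviving cells. Some are repaired, and only fragments or chromosomes left behind at mitosis become micronuclei. Cells dividing during the 24 h recovery may express that damage early, then dilute their micronuclei among daughters, reincorporate them or stop cycling.

The larger loss comes during cytochalasin treatment, when only cells completing one nuclear division become scorable. Restricting scoring to binucleates would correct for reduced division if arrest were unrelated to damage, but oxidative lesions and cisplatin adducts trigger checkpoints, preferentially holding back damaged cells. Impaired p53 function in these lines softens this selection without abolishing G2 arrest. A fall from half to a tenth means that roughly four-fifths of the expected dividers are missing. Fixation and staining cannot recover them.

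For illustration, if 20% of treated binucleates carry micronuclei, just 2% of all treated cells are demonstrably damaged, while 90% remain unassessed.

The frequency will therefore probably underestimate damage among survivors, by an unknown factor, and could make the combined treatment look no worse than either alone. It should be reported as damage among cells still dividing, alongside the proliferation index. Lower doses, later harvests and a division-independent measure, such as a comet assay with Fpg for oxidised bases, would help reveal what is missed.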